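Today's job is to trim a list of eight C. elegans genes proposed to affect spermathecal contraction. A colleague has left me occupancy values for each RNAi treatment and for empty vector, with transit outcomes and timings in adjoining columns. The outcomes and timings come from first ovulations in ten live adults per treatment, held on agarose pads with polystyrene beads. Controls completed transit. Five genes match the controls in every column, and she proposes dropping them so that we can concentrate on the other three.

Before dropping a gene, I want to know whether the worms could move while the embryo passed through. When the only evidence is a count from animals that crawled until they were killed, a normal value can conceal a serious transit defect, possibly because body movement helps empty the spermatheca.

Here the transits were watched in animals already held still with beads. Crawling could not have helped those embryos through, and the five knockdowns still completed transit on schedule. The controls finished too, so the mounting looks sound. I can take her negatives at face value.

Ten animals is also enough for our purpose. The chance of seeing no failures is (1 − p)^10, which is about 3% for a defect affecting 30% of transits and far smaller for one affecting most of them.

I will drop the five as she suggests and move on with the other three, without booking more imaging for the negatives. In the record I will write "no defect detected by RNAi," since knockdown may have been incomplete.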